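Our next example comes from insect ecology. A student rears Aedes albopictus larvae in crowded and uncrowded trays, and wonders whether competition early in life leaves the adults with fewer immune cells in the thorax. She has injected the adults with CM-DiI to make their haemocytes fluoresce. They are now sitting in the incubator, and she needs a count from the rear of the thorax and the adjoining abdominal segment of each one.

Most of us would open the insect for a better view. Yet opening it breaks flight muscle fibres, which then take up the dye and drown out adjacent haemocytes. She should instead chill each adult, restrain it uncut and unsquashed with its wings parted, and promptly count a fixed area through its back. Dark cuticle may conceal cells, so she must check visibility in both groups. The benefit in her species is uncertain, but she can measure it by dissecting the same adults afterwards and seeing how far each count drops.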